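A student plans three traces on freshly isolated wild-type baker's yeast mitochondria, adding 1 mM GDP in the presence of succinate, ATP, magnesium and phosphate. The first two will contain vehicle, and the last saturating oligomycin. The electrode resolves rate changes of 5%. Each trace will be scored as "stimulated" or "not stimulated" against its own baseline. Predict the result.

Model answer: Oligomycin carryover cannot spoil the controls, because the inhibitor comes last. That order does give the controls the freshest material, and a response that shrinks by itself can pass for inhibition. Indeed, GDP stimulation can fall from about 2.3-fold in the first trace to a lasting 1.25-fold.

To mislead, however, this fall must affect the quantity being judged. Here only the presence of a rise is scored, and even 25% is well above the detection limit. The spontaneous drop therefore cannot change any score.

The student should proceed as planned. Both vehicle traces will be scored "stimulated". The oligomycin trace should be "not stimulated", and may dip slightly, because ADP formed from ATP and GDP can no longer drive phosphorylation.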